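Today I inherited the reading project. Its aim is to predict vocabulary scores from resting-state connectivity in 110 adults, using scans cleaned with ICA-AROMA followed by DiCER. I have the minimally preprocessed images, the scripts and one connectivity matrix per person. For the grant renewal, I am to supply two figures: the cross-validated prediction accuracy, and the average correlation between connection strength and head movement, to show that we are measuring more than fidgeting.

Those matrices reflect just one set of random ICA starts. Would 110 people wash that out? No, and DiCER magnifies it by building regressors from whatever ICA leaves. The motion figure could shift by roughly a tenth, and accuracy by a few hundredths. Locking the seed would only preserve an arbitrary answer.

So I need about ten passes with different logged seeds, each redoing everything from ICA through DiCER to prediction, with the folds unchanged. I'll verify that the decompositions differ, score each pass separately, and supply both figures as means with ranges.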